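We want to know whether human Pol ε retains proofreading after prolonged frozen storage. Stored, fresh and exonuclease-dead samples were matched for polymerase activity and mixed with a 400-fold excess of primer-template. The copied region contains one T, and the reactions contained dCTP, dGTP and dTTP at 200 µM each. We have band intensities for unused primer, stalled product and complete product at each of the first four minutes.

Begin with one enzyme arriving at the position whose partner is missing. It either leaves a stalled product or, with probability p, misincorporates and continues. Abundant DNA makes a return visit unlikely. After N encounters, the full-length signal F is proportional to Np and the stalled signal S to N(1 − p). Hence percent bypass is 100p = 100F / (F + S). Unused primer never reached the site and drops out.

For p to report proofreading, editing must reduce successful passage. That premise can fail at template C with dGTP absent, where wild-type human Pol ε inserts mainly A and passes about as often as exonuclease-dead enzyme. Here the site is T and dNTPs are high, so the ordinary interpretation applies.

Calculate p at each minute, confirm that it stays level while products accumulate and primer remains plentiful, and average. A shift in the stored sample from the fresh value towards the dead value suggests lost proofreading. Since these base preferences are not consistent across all laboratories, confirm in the same data that fresh enzyme lies below dead enzyme.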